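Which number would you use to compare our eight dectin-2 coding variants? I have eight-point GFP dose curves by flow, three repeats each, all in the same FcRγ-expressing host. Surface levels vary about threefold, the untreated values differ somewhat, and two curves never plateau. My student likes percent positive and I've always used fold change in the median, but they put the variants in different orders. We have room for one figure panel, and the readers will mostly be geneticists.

I'd use the area under the curve of baseline-subtracted mean GFP against log dose, expressed as a percentage of wild type from the same experiment. It uses all eight doses and needs no plateau, and geneticists can read it as "activity, % of wild type". Subtract each variant's own untreated value and apply the trapezoid rule over the same nonzero doses.

Your rankings probably disagree because fold change penalises variants with higher baselines, while percent positive depends on the gate and saturates. The mean also captures a responding minority that the median misses.

- For the panel, show the three repeats as dots with their mean, a line at 100%, and an empty-vector control if you have one. Do the statistics on areas before normalising, with experiment as a block and Dunnett's comparisons against wild type.
- Print relative surface expression beneath each variant. Don't divide by it, since signalling rarely scales linearly and poor trafficking may be the defect. If you co-stained for the receptor, a matched expression gate helps separate the two.
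- Put full curves and untreated values in the supplement, noting that the score covers only the tested range and omits baseline activity. With extra FcRγ, a raised baseline may be dectin-2 recognising the culture's own glycans. Before calling any variant constitutively active, culture it for 48 hours in 25 mM mannose versus galactose. A drop with mannose only points to glycan recognition.

With three repeats, I'd describe variants as wild-type-like, reduced, inactive or enhanced, and avoid ranking close neighbours.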